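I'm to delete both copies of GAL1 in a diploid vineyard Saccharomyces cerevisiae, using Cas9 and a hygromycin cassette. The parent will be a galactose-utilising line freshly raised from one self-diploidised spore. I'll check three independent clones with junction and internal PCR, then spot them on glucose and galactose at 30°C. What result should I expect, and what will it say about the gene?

The obvious worry is an intact allele hiding behind a correct junction, but the internal PCR would reveal it. More interesting is that I'll be trusting diploids that grew up after editing, since recovery favours any cell whose other changes offset a harmful edit. In heterozygous Candida, separate nulls can all become homozygous along most of a chromosome, possibly because that keeps them alive. Their agreement then settles neither viability in the parent nor gene function.

That route needs two different homologs. Mine are copies of one spore's genome, so replacing either with the other changes nothing, and there is no heterozygosity to map. Suppressors and aneuploidy remain the ordinary caveats of any knockout.

I'll proceed with the PCR and spot the clones beside their parent as planned. Since GAL1 encodes galactokinase, I expect growth on glucose and failure on galactose, and will read that as a gene dispensable on the first sugar and needed on the second.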